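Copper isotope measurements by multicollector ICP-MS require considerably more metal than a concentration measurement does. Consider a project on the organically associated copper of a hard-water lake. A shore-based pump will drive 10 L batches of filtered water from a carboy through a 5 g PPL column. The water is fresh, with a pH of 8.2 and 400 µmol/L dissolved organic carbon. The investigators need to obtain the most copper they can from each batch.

Adjust the carboy to pH 2 with trace-metal-grade HCl before starting the pump. A large column retains organic matter just as a small cartridge does, favouring uncharged molecules. Leaving the lake water untreated protects its complexes, but most are anionic and run to waste.

Acid costs about half the copper per unit of extracted carbon, while retaining about four times the carbon. Yield is the product of those factors, so expect roughly twice the copper. That gain should not be expected at salinities of about 17 or more.

Prepare the column with methanol followed by 0.01 M HCl. Pump slowly; each batch supplies 4 mmol carbon, within the limit of about 1 mmol per gram. Wash with two column volumes of the dilute acid, dry with nitrogen and recover the extract in at least 25 mL methanol.

The expected gain comes from limited river evidence, so confirm it with replicate treated and untreated batches and blanks. Acid may also redistribute copper, so the isotope ratios describe only the fraction extractable at pH 2.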